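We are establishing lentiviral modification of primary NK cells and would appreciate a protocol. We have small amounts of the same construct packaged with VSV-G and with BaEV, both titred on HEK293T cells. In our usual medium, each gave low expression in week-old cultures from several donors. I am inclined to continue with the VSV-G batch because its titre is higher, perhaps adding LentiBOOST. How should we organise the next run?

Use the BaEV batch, and make the medium more viscous. At about 3 centipoise (cP), you can expect something like a fivefold improvement over your usual medium. This will scarcely rescue VSV-G, whose receptor is sparse on NK cells. LentiBOOST achieves less than thickening and is unnecessary alongside it.

First, retitre on NK cells, because HEK293T values flatter VSV-G and undersell BaEV.

Next, calibrate carefully, since efficiency falls on either side of the optimum. From 3% methylcellulose (around 56 kDa) in basal medium, prepare dilutions spanning 0.1–0.8%. Run these and water through a capillary viscometer at 37°C. Take water as 0.69 cP, scale by relative flow time, and interpolate log viscosity to find the concentration for 3 cP.

Then assemble 200 µL wells at that final concentration, each containing 100,000 cells, vector and 100 U/mL IL-2. Wash with warm medium 24 hours later.

This approach has only modest in vitro support, so include donor-matched wells without polymer. Also include lower vector doses, because saturation can conceal an improvement. Assess expression, survival and killing after nine days.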